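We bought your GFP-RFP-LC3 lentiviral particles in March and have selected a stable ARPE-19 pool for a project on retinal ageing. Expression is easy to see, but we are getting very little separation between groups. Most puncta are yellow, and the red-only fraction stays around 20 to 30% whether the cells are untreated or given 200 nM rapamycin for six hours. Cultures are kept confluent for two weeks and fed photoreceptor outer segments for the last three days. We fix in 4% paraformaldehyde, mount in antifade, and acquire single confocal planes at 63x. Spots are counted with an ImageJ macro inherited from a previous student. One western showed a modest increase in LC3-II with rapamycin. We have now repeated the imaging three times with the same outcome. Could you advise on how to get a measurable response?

My best bet is that your cells already have substantial basal flux and rapamycin adds little. It inhibits mTORC1 incompletely, and two weeks of confluence plus outer segments will narrow the window further. Try 250 nM Torin 1 for four hours or EBSS for two to four hours, giving all wells fresh medium beforehand.

The next suspect is the feeding. RPE recruits LC3 to outer segment phagosomes, and undigested material can autofluoresce in both channels, so some yellow spots may not be autophagosomes. Heavy loading can also impair lysosomes. Switch to a two to four hour pulse, wash, and chase for 24 to 48 hours.

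Fixation may also be hiding the response, because it removes the lysosomal pH gradient and lets undegraded GFP fluoresce again. Image live at 37°C in glass-bottomed dishes.

One plate should separate these possibilities. Compare fed and unfed cultures with vehicle, Torin, 100 nM bafilomycin A1, and both drugs together for four hours. Include fed, untransduced cells for autofluorescence. Image live, then fix and image again. Torin should increase red-only puncta, while bafilomycin should turn them yellow. A response under all feeding and imaging conditions implicates rapamycin, one confined to unfed cells implicates outer segments, and one lost after fixing implicates fixation.

Collect z-stacks at about 0.5 µm spacing, since a single plane can miss lysosomes. Check the macro against ten cells counted blind by hand, which you can do today on existing images. It should detect spots in red, then measure background-subtracted GFP within them, with bafilomycin defining yellow. Report counts per cell as well as fractions, because both populations can rise while the percentage stays flat. Aim for 30 to 50 cells per condition in three independent experiments.

If separation remains poor, blot LC3-II with and without bafilomycin, alongside p62 and phospho-S6 to confirm drug activity. Your existing LC3-II increase alone cannot distinguish increased formation from slower clearance.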